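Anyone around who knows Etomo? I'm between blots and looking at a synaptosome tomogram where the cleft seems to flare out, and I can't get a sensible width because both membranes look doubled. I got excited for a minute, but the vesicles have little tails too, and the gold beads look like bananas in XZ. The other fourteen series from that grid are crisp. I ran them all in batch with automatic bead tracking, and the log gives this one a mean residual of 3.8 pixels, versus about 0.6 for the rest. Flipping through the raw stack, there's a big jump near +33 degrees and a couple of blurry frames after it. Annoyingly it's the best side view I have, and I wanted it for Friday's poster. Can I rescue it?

Yes, very probably. Banana beads, tails and that residual mean misalignment, most likely because tracking lost the beads at the +33 degree jump. The doubling should disappear on realignment, and the flare may go with it. Allow an hour or two.

1. Copy the dataset and open its .edf file in Etomo. Note the blurry view numbers in the raw stack.
2. In Coarse Alignment, use Midas to correct any remaining shift across the jump, then regenerate the coarse aligned stack.
3. In Fiducial Model Generation, put the blurry views in the skip list and track again. Keep the jump frame if it's sharp and still contains your synapse.
4. Follow each bead across the jump, checking that the model stays on the same bead, and fill gaps with Bead Fixer. Aim for at least 8 to 10 well-spread beads.
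5. In Fine Alignment, exclude the same views, compute the alignment and work through the big residuals. Move points only to the true bead center, and leave local alignments and distortion off initially. You want something near your usual 0.6 pixels, with no spike around +33.
6. Recheck positioning, rebuild the aligned stack, repeat any CTF correction and dose weighting, and reconstruct. Leave gold erasing off so you can inspect the beads.

In XZ, the beads should now be straight and symmetric. Some Z elongation and X-shaped streaking are normal missing wedge effects.

If they're still curved, the ice may have deformed at the jump, so exclude everything from there to the positive end. You'll lose some Z resolution, but a good side view often survives. If you collected dose-symmetrically, also check the negative tilts acquired after the jump.

Only trust the width or flare once the membranes are single and the vesicle tails are gone. If that hasn't happened by Thursday, show your next best view and take the numbers from the fourteen good series.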